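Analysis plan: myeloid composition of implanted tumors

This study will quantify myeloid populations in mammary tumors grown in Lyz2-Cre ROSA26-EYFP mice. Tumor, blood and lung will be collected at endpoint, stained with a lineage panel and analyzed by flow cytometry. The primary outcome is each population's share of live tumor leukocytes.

Gating first on EYFP is conventional, but assumes that tumors label as well as healthy blood or spleen. Even with homozygous Cre, that gate may discard roughly 80% of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells.

We will therefore calculate abundance from surface markers. Because published findings conflict, the analyst must check each population's labeling in every tissue against Cre-negative tumor-bearing controls. We anticipate higher neutrophil labeling in lung than in tumor. Near-total alveolar macrophage labeling will verify that the driver and reporter function.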